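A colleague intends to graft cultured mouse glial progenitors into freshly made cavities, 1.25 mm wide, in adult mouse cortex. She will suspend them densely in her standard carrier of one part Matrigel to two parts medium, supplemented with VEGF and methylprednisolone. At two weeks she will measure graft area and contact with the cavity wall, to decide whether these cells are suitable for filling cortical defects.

A quick reading of patchy grafts would blame the cells, when the carrier could be at fault. With dense embryonic mouse forebrain suspensions in such cavities, Matrigel at 1:2 or 1:3 often leaves gaps. Diluting to 1:4 makes graft size more reproducible, and produces larger grafts than 1:3 or 1:5. Cultured glial progenitors may not behave alike, and findings vary from lab to lab, so she should test this before judging them.

I recommend making 1:4 her starting condition and retaining 1:2 as the comparator, with several animals in each. Both groups need the same Matrigel lot, cell density, volume and handling. She should deliver the suspension cold after bleeding stops, add roughly 0.5 µL as fluid is absorbed, and allow 10–30 minutes before sealing. Setting should be judged in the cavity, with cells present.

Blind scoring of area, gaps and variability at two weeks can identify the better carrier, though it cannot explain the difference. She should then evaluate the cells at 1:4, unless 1:2 fills at least as well.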